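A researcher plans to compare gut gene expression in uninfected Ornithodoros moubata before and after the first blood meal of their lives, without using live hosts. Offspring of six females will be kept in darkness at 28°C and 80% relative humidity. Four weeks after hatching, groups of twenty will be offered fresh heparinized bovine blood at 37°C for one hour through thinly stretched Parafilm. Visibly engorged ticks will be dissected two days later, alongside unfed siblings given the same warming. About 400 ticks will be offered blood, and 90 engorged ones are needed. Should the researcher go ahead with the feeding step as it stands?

The first step is to establish which stage will be offered blood. In many ticks, the first meal belongs to a tiny larva that may need days of attachment, which would make an hour on Parafilm a poor prospect. Ornithodoros moubata larvae, however, do not feed. They live on yolk and moult into first-stage nymphs, normally well within two weeks at 28°C. Four weeks after hatching, the animals should therefore be hardened, hungry nymphs that have never taken blood, exactly as the comparison requires.

The second step is to check whether those nymphs can use the feeder. Their mouthparts are short, but thinly stretched Parafilm is within their reach, and they need no cemented attachment. This species accepts warm membranes readily, takes bovine blood and generally engorges in tens of minutes. Neither host odour nor a longer exposure should be necessary.

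The third step concerns the blood, which differs from a natural meal in containing heparin. Heparin can accompany RNA through extraction and inhibit reverse transcription, and only the fed guts would contain it. That bears on how the RNA is purified, but ordinary anticoagulant doses are compatible with feeding, and fed guts already need purification adequate to remove abundant haem. It gives no reason to change the meal.

The last step is the arithmetic. Obtaining 90 engorged ticks from 400 requires 22.5% success, or four to five in each group of twenty. Even if only half fed, there would be 200. Families may differ in vigour, but with similarly sized broods, losing two of the six entirely and feeding half the remainder would still give about 133. Engorgement is also conspicuous in these nymphs, so selection by eye is workable.

The researcher should go ahead with the feeding step as it stands. The stage, timing and membrane suit this species, and the margin is wide enough that reaching 90 engorged ticks is very likely.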